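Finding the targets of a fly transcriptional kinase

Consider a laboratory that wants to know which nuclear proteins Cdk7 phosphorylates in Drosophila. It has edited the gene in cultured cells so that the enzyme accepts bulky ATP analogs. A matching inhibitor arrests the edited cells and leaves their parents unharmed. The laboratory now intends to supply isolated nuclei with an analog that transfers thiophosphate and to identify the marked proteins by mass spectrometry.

A line that is excellent for inhibition can still be poor for labeling. Detection requires that enough new thiophosphate accumulates, and this may fail if the kinase is scarce or its sites already carry phosphate. Which cause matters more is unsettled, and clearing sites by inhibitor pretreatment is untested, so begin by supplying more enzyme.

1. Express tagged analog-sensitive Cdk7 in the edited line. Verify higher expression by immunoblot, then immunoprecipitate the tag and probe for cyclin H and Mat1. Extra kinase is of little use without its partners.
2. Grow at least two replicates, each sufficient for about 1 mg of nuclear protein. Include two negative controls: wild-type nuclei with analog and overexpressing nuclei with ordinary ATP.
3. Swell the cells for 15 minutes on ice in 10 mM HEPES pH 7.4, 10 mM KCl and 2 mM MgCl₂ with protease inhibitors. Dounce, spin through 30% sucrose at 1,000 × g for 10 minutes, and wash three times.
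4. Resuspend in 2 mL of this buffer containing 0.5 mM MnCl₂ and 100 µM 6-PhEt-ATP-γ-S, without competing ATP or GTP. Rotate for two hours at 30°C and pellet. Treat these conditions as a starting point.
5. Alkylate aliquots with p-nitrobenzyl mesylate and blot for thiophosphate ester. The overexpressing line should clearly exceed both the controls and the edited line alone.
6. Identify labeled peptides, retaining sites seen in all replicates and no control. Look for known substrates, remembering that polymerase II repeats lacking trypsin sites can escape detection.
7. Since surplus enzyme may label unnatural targets, compare candidates with phosphoproteomics after inhibition at endogenous levels, also inhibiting any redundant paralog. Confirm important ones with purified kinase. Absence from the results does not exclude a substrate.

The gain can be severalfold, but its generality across kinases and species is unknown. Omit the extra kinase if the edited line already labels strongly and specifically and yields known substrates.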